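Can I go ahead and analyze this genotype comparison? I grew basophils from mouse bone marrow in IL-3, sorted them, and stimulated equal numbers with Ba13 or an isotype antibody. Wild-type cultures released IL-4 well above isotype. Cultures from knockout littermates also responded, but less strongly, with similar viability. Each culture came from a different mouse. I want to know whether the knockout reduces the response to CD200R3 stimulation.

Yes, you can. The time to distrust Ba13 is when it gives a flat result in unsorted, enzyme-digested lung. There, 1 µg/mL can miss basophils that readily release IL-4, oncostatin M and LIF within 3 hours of receiving the anti-FcεRIα antibody MAR-1. Reports are mixed across labs, so anyone using lung should compare the two antibodies directly.

Your cells were grown from marrow, and your wild-type wells show that Ba13 activates them. You have no reason to replace the stimulus.

Check that the readings fall within the standard curve, then average the technical replicates. For each mouse, subtract isotype IL-4 from Ba13-stimulated IL-4. Compare those differences between genotypes with the mouse as the unit, using Welch's t-test if its assumptions are reasonable, or a model that includes experiment day if you ran several batches. Report the effect with its confidence interval, and show the basal values too.

Describe any reduction as lower CD200R3-triggered IL-4 release in marrow-derived basophils. Surface staining would tell you whether the knockout simply displays less receptor.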